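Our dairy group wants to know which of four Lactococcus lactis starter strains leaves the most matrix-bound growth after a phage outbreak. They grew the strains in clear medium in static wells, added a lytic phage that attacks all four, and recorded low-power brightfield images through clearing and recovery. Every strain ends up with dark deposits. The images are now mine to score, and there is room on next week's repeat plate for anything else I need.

I need that spare room for a strain that cannot synthesize matrix, grown with and without phage for the full run. Heavy lysis can drive cells into large masses without any matrix, perhaps through polymers spilled from dead cells. If I score darkness alone, the poorest producer could come out on top, and uninfected controls would give me no warning. I do not know that Lactococcus behaves this way, since the evidence is thin and comes from another organism. The infected null will tell me.

I must ask for a true synthesis knockout, with several deletions if there are redundant matrices. A regulatory mutant might still make some.

Once the repeat is imaged, I will invert the frames, normalize contrast locally, blur with a Gaussian, threshold at a single value, and median-filter the result. Next I will plot connected-object areas through time for the infected null and its matrix-producing parent. I should look at the upper end, because the misleading objects may be the biggest things in the well.

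If there is a gap, I will set an upper area limit that drops the null's masses and spares mature parental colonies. Every strain gets that same limit. The score is the sum of inverted intensity in what remains, and the rejected masses get their own column because they are real too.

I will keep some wells out of the tuning. There, the infected null must read almost nothing, and both fused colonies and the small colonies of weak producers must survive. Shifting the limit slightly should preserve the ranking. I also want a matrix stain, since my filter cannot vouch for itself.

Continuous films or overlapping sizes would make staining the main measurement. For very broad true communities, I would also replace local normalization by fitting a Gaussian mixture to the intensities, subtracting the lowest component mean, and applying a fixed threshold.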